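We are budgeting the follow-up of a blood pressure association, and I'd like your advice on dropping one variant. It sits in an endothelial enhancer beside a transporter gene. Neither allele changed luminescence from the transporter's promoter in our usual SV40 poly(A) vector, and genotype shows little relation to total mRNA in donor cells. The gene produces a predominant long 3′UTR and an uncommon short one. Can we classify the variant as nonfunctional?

Keep it for now. Enhancers can improve cleavage at weak polyadenylation sites, which both the efficient SV40 site and total mRNA measurements can hide.

Using the native promoter, test each allele and an enhancerless control with two endings: SV40, and about 100 bp around the transporter's proximal site in its place. Calculate normalized fold changes over the matching controls. Proximal fold divided by SV40 fold estimates processing, but also check that proximal output rises. Then compare long-isoform/total mRNA between genotypes, including stimulated cells. This mechanism has few documented examples, so test it before classifying the variant.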